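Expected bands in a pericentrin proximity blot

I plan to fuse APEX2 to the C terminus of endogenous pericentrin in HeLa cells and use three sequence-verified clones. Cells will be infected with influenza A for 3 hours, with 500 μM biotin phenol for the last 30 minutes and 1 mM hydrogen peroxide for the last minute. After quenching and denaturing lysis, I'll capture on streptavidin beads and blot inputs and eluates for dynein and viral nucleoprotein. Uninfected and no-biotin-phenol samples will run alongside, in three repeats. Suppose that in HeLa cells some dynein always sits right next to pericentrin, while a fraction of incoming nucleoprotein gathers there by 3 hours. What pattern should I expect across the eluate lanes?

APEX2 biotinylates proteins within roughly 20 nm during the peroxide pulse, and denaturing lysis strips away unlabelled partners. The obvious expectation is therefore dynein in both labelled eluates and nucleoprotein only in the infected one.

Could the tag disturb pericentrin enough to change its neighbours? The C terminus carries the centrosome-targeting PACT domain, so the fusion would have to obstruct that anchoring or a nearby binding site. But APEX2 adds only about 27 kDa to a scaffold of well over 300 kDa, expression stays under endogenous control, and PACT-containing fusions generally reach centrosomes well. Nothing here suggests displacement, and infected and uninfected cells carry the same fusion.

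The expected pattern holds across your three clones. With biotin phenol, uninfected eluates should show dynein alone, while infected eluates should show similar dynein plus nucleoprotein at about 56 kDa, representing a small fraction of its input. Without biotin phenol, both bands should be absent or at background, even though every input contains dynein and every infected input contains nucleoprotein.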